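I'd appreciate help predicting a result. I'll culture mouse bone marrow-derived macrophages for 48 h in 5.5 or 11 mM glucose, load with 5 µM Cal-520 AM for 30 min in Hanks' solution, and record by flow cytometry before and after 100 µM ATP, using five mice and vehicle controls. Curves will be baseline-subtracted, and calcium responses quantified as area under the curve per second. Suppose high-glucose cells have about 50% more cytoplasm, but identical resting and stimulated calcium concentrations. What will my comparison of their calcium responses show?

Cal-520 AM enters cells and is trapped when esterases remove its ester groups. It is a single-wavelength indicator, so its fluorescence depends on both the calcium concentration and the amount of dye present. A flow cytometer collects light from the whole cell, which means that a larger cell holding more dye is brighter at the same calcium concentration.

Could that difference in dye content survive your analysis? It would have to scale the response as well as the baseline, and it does. If both groups load to a similar cytoplasmic dye concentration, 50% more cytoplasm holds about 50% more dye. Suppose control cells rise from 100 to 400 fluorescence units. High-glucose cells would rise from about 150 to 600, giving baseline-subtracted responses of 300 and 450. Dividing the area under the curve by time leaves that ratio intact.

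Your comparison will therefore show an apparently larger ATP response in high-glucose cells, by roughly 50%, even though their calcium concentrations are identical. The exact excess depends on loading, since uptake over 30 minutes may not keep pace with volume, and esterase activity or dye export could differ. Vehicle controls will not correct it, and using five mice will simply reproduce the bias.

Instead, divide each sample's baseline-subtracted trace by its own resting fluorescence to obtain ΔF/F0, after removing autofluorescence measured in unloaded cells from the same condition. Both groups in the example then give a value of 3. This works here because resting calcium is the same. In a real experiment, where you would not know that, use a ratiometric dye such as Indo-1 or calibrate each group with ionomycin and saturating calcium. With dye content accounted for, the two responses should coincide.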